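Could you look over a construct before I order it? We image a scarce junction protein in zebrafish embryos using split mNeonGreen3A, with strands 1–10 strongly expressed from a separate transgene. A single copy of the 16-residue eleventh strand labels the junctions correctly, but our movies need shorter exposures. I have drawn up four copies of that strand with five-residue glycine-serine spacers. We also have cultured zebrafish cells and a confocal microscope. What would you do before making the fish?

I would change the repeated unit first. Expect four native mNeonGreen3A strands to be only about a third brighter than one, even with spacers and plentiful partner. Their hydrophobic residues probably stick together, although that explanation rests on structure prediction.

Keep residues 1–13 in every repeat. The final aspartate and two methionines contribute little to the fold, and the methionines join the predicted cluster. Make versions ending in one or two added aspartates, which may push neighbors apart, each with and without tyrosine replacing phenylalanine 12. Retain your spacers.

Screen these as four-copy arrays beside your current design, because single tags can hide the defect. Fuse each to histone H2B and express a reference fluorophore from the same transcript. Transfect your cultured cells with a fourfold excess of marked large-fragment plasmid, holding total DNA constant.

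In marker-positive cells, rank the arrays by their median green-to-reference ratio, including single tags and intact protein as benchmarks. Take forward the brightest array with unchanged emission and no aggregates at high expression, then confirm its performance in embryos.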